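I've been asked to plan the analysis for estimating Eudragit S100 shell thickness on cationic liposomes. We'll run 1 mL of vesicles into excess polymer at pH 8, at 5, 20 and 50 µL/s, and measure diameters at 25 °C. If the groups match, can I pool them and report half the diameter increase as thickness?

That subtraction assumes particles stay single while their charge flips, yet they won't all flip together. Wherever some have switched and others haven't, they can pull each other into clusters. Our early, now negative vesicles would probably collect the later positive ones at all three rates. The groups could match nicely, and I'd be reporting aggregation as a thick shell. Zeta potential wouldn't warn me, since it barely responds to rate.

Before pooling anything, I need replicates at 250 µL/s and as one fast injection, into polymer stirred at 1000 rpm. If size and polydispersity fall, the slow batches are unfit for this calculation. I'll also check the best batch by electron microscopy, as clusters can survive at low polydispersity. If they do, I'll request both less and more S100, with everything else fixed, before calculating a thickness.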